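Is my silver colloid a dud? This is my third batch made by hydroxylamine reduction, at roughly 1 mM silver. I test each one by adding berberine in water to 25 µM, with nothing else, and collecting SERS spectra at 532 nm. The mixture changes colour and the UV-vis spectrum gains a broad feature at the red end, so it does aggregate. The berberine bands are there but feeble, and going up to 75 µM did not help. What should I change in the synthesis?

Leave the synthesis alone until you have tried less berberine. Put 100 µL of a 20 µM solution into 1.9 mL of fresh colloid, giving 1 µM, and acquire straight away.

With no salt present, berberine decides which aggregates form, and that matters more than how many molecules you supply. The signal is greatest around 1 µM and vanishes by 0.1 µM. Both your tests lie on the 10-100 µM plateau, which is several times lower than the maximum. Excess cation may restabilise the particles by reversing their charge, although that explanation is unconfirmed.

Your colour change does not show that the dose was right, since overdosed silver aggregates too. Calculating monolayer coverage will not help either, as its uncertainty spans the entire peak.

The best dose is only roughly known, so prepare 0.5, 1, 2 and 5 µM mixtures and read them at equal age. Compare the 1242-1308 cm⁻¹ band area, and see which gives the strongest extinction near 700 nm. Then judge all three batches at that one concentration.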